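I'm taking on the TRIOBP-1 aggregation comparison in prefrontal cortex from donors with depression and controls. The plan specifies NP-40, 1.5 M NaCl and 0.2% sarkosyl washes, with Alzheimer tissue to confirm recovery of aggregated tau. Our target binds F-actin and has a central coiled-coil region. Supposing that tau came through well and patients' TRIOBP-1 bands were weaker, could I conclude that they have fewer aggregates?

I'd be identifying a form of the protein solely by what it withstands, although its normal attachment might shelter it equally well. Everything sheltered ends up in one number. I remember that protein surviving an external protease gets called "injected" by bacteria, when some may simply be inside bacteria that the cells engulfed.

For me, the shelter is probably actin. Controls with plenty of properly attached TRIOBP-1 would look the most aggregated. Tau would tell me that aggregates are kept, but nothing about what else is.

So I couldn't conclude that. This pellet may be mostly functional protein, and can be half as strong in brains where aggregates are more common, though that rests on little evidence. I could report only possible loss of cytoskeletal binding.

To judge aggregation, I'll use Triton, 1.6 M sucrose, 16 hours of salt and DNase, and two rounds of 0.5% sarkosyl. My pilot must show actin absent as well as tau retained, and then I'll blot homogenate, mild pellet and stringent pellet from every donor.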